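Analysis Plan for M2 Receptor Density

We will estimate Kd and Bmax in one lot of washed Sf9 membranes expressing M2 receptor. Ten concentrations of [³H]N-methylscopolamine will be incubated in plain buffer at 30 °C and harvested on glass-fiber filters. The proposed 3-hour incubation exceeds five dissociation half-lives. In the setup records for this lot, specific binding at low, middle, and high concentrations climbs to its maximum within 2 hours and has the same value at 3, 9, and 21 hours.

The half-life rule can mislead when binding passes through an early peak and then relaxes downward, apparently because sites shift to lower affinity. Digitonin-solubilized M2 from Sf9 cells behaves that way at 30 °C. It peaks near 20 minutes and needs about 15 hours for an equilibrium measurement, despite simple dissociation kinetics.

Our material is membrane-bound, and its binding rises and then stays put through 21 hours across the concentration range. There is no overshoot to wait out, so we will retain the 3-hour incubation.

Specific binding will be calculated by subtracting atropine blanks from total binding. Free ligand, L, will be calculated as added minus bound ligand. We will fit B = Bmax·L/(Kd + L) by nonlinear regression, inspect the residuals, and summarize independent runs with confidence intervals. Capacity will be expressed as N-methylscopolamine sites per milligram of membrane protein. No kinetic correction will be applied.

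The incubation time will be reassessed if conditions change, for example through detergent extraction or the addition of an allosteric modulator.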